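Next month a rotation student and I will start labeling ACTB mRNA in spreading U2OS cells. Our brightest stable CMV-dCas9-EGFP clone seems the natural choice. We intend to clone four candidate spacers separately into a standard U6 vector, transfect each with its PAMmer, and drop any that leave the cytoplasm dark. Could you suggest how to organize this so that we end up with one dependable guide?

That screen could discard usable spacers. In this kind of line, one cassette plus PAMmer can give no obvious cytoplasmic ACTB labeling, because guide dose can limit dCas9 relocation. Choose a dimmer clone if you have one, since unloaded dCas9 only adds background, and put a multi-cassette plasmid in your first pilot.

Take your best candidate and assemble three or six tandem U6 guide cassettes on one mCherry-marked plasmid. Run it beside the single-cassette version, with a copy-matched non-targeting control for each. Give every well PAMmer and 500 ng total plasmid in a 24-well plate, then image at 24 hours.

Measure absolute cytoplasmic intensity and the cytoplasm-to-nucleus ratio in mCherry-positive cells. With a usable spacer, extra cassettes raise the ratio and reduce nucleolar signal. An equal rise in the control means you should treat the shift as nonspecific. If nothing rises, check delivery, PAMmer, spacer and dCas9 level. Confirm any labeling by smFISH.

Keep one cassette if it gives adequate, validated signal above control. Otherwise, reject no spacer until you have tried it in tandem.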